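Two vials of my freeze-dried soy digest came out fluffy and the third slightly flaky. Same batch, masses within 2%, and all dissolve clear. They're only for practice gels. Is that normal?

Yes, that's normal. Vials from one batch often dry to different textures because they freeze at slightly different rates or sit in different spots in the dryer. With masses within 2% and everything dissolving clear, all three are fine for practice gels.

Keep any remaining powder tightly capped at -20 °C, and let the vials reach room temperature before opening, since digests pick up moisture readily. If the gel looks faint or smeary, that is usual for small peptides, and a Tricine gel with prompt fixing will show them better.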